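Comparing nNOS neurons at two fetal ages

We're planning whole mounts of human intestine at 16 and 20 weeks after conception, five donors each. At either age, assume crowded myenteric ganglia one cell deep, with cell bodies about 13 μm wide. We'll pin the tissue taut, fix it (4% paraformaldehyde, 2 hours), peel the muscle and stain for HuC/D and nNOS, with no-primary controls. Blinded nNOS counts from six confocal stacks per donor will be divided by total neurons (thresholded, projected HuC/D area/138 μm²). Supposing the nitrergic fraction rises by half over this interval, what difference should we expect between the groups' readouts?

Let's imagine we get the wrong trend despite clean no-primary controls. Those controls can't check the conversion of HuC/D area into neuron number, so we work backwards to that denominator.

If older neurons were larger, we would overestimate their number and hide the rise. Erasing it would take 50% more area per neuron, equivalent to widths growing from 13 to about 16 μm. But our cells are about 13 μm wide at both ages, giving a circular area of roughly 133 μm². That is within about 4% of the assumed 138, and the shared error cancels between groups.

Could projection hide neurons behind one another? It would in multilayered ganglia, where nNOS counts could rise without a matching increase in projected area. Here the ganglia are one cell deep and pinned flat, so overlap should be small. Thresholding may fill narrow gaps between crowded cells or omit pale nuclei, shifting the absolute percentages somewhat. With similar size, packing and processing, though, we have no reason to expect an age-dependent error approaching 50%.

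We should expect the 20-week readout to be about 1.5 times the 16-week readout. For example, a true rise from 20% to 30% should appear close to those values, with the ratio more reliable than either absolute percentage. The area-based denominator is reasonable for the tissue described.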